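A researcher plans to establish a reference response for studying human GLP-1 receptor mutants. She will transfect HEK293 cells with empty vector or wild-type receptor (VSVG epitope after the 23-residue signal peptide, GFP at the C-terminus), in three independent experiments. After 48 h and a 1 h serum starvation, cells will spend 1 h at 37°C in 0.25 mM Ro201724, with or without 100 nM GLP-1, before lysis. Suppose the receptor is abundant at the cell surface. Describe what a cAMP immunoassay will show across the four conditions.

I start from the coupling. The GLP-1 receptor activates Gs and adenylyl cyclase, both of which HEK293 cells supply, while the cells have little or no functional GLP-1 receptor of their own. Active GLP-1 typically raises cAMP at subnanomolar to low nanomolar concentrations, so 100 nM should be saturating. Ro201724 inhibits PDE4 and lets that cAMP accumulate.

I do wonder whether the tags could leave a receptor that reaches the surface but signals poorly. The VSVG epitope is short and follows the signal peptide, so it should remain at the tip of the mature protein without interrupting the folded peptide-binding domain. GFP sits at the end of the cytoplasmic tail, away from the core that engages Gs. Either might shift potency modestly, but with abundant receptor and such an excess of agonist, the impairment would have to be severe to erase the response. I see no reason to expect that, and identically tagged mutants will share this background.

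Could desensitisation or peptide breakdown over an hour remove the signal? Both may slow production, but most of the peptide could disappear and still leave a near-maximal dose, and PDE4 inhibition preserves much of the cAMP already made. I expect them to affect the size of the rise without changing the pattern.

I therefore expect three low readings and one high one. Empty-vector cells will show basal cAMP, essentially the same with or without GLP-1. Receptor-expressing cells without agonist will be near that baseline, perhaps slightly above it from constitutive activity at high expression. Receptor-expressing cells with GLP-1 will show a large increase, roughly several-fold to tens of times basal, depending on transfection efficiency. That gives her a sound reference for the maximal wild-type response, with those lysates diluted as needed to stay on the standard curve.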